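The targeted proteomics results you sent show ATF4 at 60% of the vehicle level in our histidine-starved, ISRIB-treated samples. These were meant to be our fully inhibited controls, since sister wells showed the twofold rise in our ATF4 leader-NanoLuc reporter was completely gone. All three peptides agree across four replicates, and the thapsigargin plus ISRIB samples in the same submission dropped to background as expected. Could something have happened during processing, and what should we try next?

The residual ATF4 is probably real. Agreement across peptides and replicates, with thapsigargin plus ISRIB at background, makes a processing fault unlikely and shows the ISRIB is active. Under starvation, a leader reporter can return to baseline while ATF4 protein only partly falls, so trust the proteomics. The cause is uncertain, but I'd consider three explanations, which can coexist:

1. The reporter overstates inhibition. A twofold rise leaves little range to detect a residual response, and ISRIB only partly blocks the effects of strong eIF2α phosphorylation. Histidine shortage may also limit NanoLuc synthesis, hiding continued induction. Normalise to a matched reporter lacking the uORFs.
2. Starvation has raised ATF4 mRNA, which a leader reporter misses. Check by qPCR.
3. ATF4 has become more stable. If mRNA is unchanged, try a cycloheximide chase over 0 to 60 minutes.

Next, I'd compare fed and starved cells at 2, 4 and 8 hours with vehicle, 200 nM ISRIB, 1 µM ISRIB or a GCN2 inhibitor. Titrate GCN2iB around 1 to 10 µM, since low concentrations can activate the kinase. At each time, read the reporter, blot for ATF4 and phospho-eIF2α, and collect RNA for ATF4, ASNS and CHAC1. Lyse directly on the plate, because ATF4 turns over quickly. Calculate inhibition separately for reporter and protein, subtracting each one's fed baseline.

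If GCN2 inhibition removes ATF4 while ISRIB plateaus, use that as your fully inhibited control, with GCN2 knockout or eIF2α S51A cells as the fallback. Your current samples remain usable as partial inhibition, and only the conditions that look decisive by blot need to come back for proteomics.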